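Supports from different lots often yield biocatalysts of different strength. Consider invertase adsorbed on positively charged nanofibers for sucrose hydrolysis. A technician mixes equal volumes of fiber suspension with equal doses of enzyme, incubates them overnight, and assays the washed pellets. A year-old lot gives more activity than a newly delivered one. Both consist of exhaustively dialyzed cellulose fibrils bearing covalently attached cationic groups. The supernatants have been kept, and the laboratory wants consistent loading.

Treat this as an ordinary comparison of adsorption capacity. An advantage for older material deserves special attention with self-assembling peptides, whose free monomers can inhibit an enzyme and whose powders may partly assemble during storage. Such supports should be assembled and cleared of monomer before loading when inhibition is found. Dialyzed cellulose has no pool of unassembled peptide, so that explanation does not apply, and direct mixing remains appropriate.

Begin by measuring the dry solids in each suspension, since equal volumes need not contain equal masses. Incubate a fixed mass of each lot with increasing amounts of invertase, keeping pH, salt, time and temperature constant. Collect the fibers and subtract the protein in the supernatant and washes from the amount added. Plot this bound protein per milligram of support against the concentration remaining in solution. A lower plateau indicates lower capacity, commonly reflecting less charge or accessible surface.

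Next calculate active loading as pellet activity divided by the product of free-enzyme specific activity and support mass. Use each lot below saturation, adjusting its mass to deliver the required activity.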